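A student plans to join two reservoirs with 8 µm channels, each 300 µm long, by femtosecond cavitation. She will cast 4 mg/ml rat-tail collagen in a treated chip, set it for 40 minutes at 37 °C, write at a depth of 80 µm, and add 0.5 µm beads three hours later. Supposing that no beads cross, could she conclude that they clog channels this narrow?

Clogging presumes that there is a passage to clog, and this passage is to be forced open in a newly formed solid. A material can stop flowing well before it can support a cavity, so an opening may last only while something props it up.

Here the prop is laser-generated gas. As it disappears, freshly set collagen closes, probably because the network is incompletely crosslinked. The beads would then have nowhere to go, and she might change their size or raise the pressure to clear a blockage that does not exist.

The conclusion is therefore unsafe, because collagen that has set is not necessarily ready for cavitation. She should keep the gel hydrated for about 24 hours before writing, and calibrate the dose at 80 µm in gel of that age. Once the bubbles clear, which can take two hours, she should measure the lumens by confocal reflectance and then perfuse the beads.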